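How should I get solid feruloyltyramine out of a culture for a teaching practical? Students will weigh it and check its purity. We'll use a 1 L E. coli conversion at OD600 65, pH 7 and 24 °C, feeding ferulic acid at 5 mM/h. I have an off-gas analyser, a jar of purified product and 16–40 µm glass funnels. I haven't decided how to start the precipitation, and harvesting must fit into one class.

Best answer: You might fear that the feed will overwhelm the cells, but your rate is appropriate for that density. The open decision matters because the way a solid is started also affects how easily it is collected. Scatter many nuclei into a liquid and the available material may be spread thinly among them, producing a dense layer that barely lets water through.

The temptation here is to sprinkle in some of your jar, as a crystallization textbook would advise. At around 5% of final product, added at feed start, that tends to clog the funnel, and your class could end with nothing to weigh. The evidence is modest, and fine particles are only the probable cause.

Use the jar as an HPLC standard and leave the culture unseeded. Dissolved feruloyltyramine will rise to seven to ten times its apparent solubility, then fall to about 0.2 mM as solid appears. Warn the students that CO2 output will drop by a little over half and recover within 0.5–5 hours. Seeds would flatten the concentration peak, but wouldn't prevent that drop or increase the titer.

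Time the run to finish on the day of the class, and vacuum-filter it fresh. Wash once or twice with 30–50 mL of 2% HCl, and dry the cake before weighing.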